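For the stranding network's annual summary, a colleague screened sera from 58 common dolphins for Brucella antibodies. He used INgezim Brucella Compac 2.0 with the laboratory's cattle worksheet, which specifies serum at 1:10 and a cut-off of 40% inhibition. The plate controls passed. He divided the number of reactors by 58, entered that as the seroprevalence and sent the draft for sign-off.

The figure may be too high, and the sera should be rerun at 1:20. At 1:10, several percent of unexposed dolphins can be expected to react, rising to around a quarter at 1:5. Concentrated dolphin serum probably obstructs the kit's antibody nonspecifically or through cross-reaction, and the supplied controls cannot reveal this.

He should combine 5 µL of serum with 95 µL of diluent in each well and still score at 40%. Further dilution to 1:40 risks losing infected animals.

Because the support for 1:20 is limited, he should label it provisional and verify it locally. That means testing duplicate twofold dilutions from 1:5 to 1:40 of culture-confirmed sera and dozens of known negatives. Those negatives must come from previously seronegative dolphins in human care, without wild contact or compatible disease. The best dilution detects the most confirmed cases while flagging no negatives.

The revised summary should give a confidence interval and describe reactors as exposed. Confirming infection calls for culture and PCR, preferably on cerebrum and cerebrospinal fluid.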